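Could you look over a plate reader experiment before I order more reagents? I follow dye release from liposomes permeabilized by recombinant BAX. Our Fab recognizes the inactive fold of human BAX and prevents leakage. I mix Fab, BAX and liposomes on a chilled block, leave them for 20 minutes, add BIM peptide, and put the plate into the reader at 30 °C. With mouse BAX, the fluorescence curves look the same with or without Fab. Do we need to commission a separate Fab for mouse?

Run one more plate first, letting the Fab bind at 30 °C before BIM goes in. Dye leakage is irreversible, so protection depends on binding coming first. A slowly binding ortholog can leave the chilled block mostly free, then lose its epitope through activation as the plate warms. Your human wells cannot reveal that.

Prepare both proteins with and without Fab. Hold one set cold and the other at 30 °C, starting with 30 minutes, then add BIM and read as usual. Include equally warmed wells without BIM, with and without Fab, to detect heat activation or leaky liposomes. If those leak substantially, this treatment may not suit your preparation.

Check complex formation on a native gel after each pre-incubation. More complex should accompany less leakage. For partial protection, lengthen the warm step until binding levels off, then add more Fab, since waiting cannot improve equilibrium occupancy.

This advice extrapolates from one antibody against BAK, and it cannot help if mouse BAX lacks the epitope. Base your order on the prewarmed wells, and record the temperature with your conclusion.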